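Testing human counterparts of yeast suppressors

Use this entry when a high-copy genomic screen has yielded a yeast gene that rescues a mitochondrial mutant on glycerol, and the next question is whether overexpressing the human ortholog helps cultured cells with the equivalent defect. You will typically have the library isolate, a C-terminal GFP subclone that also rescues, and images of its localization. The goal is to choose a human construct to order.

Most people would order the wild-type human cDNA straight away. First establish that the wild-type yeast protein rescues, because neither existing plasmid necessarily makes it.

1. Read both insert–vector junctions and translate any frame that leaves the candidate, up to its first stop. A fragment ending within a gene replaces the protein's end with vector-encoded residues.
2. Clone the whole yeast gene, untagged, from wild-type DNA into the library vector with its native promoter and 3′ UTR. This step matters most, because GFP also changes the terminus and can falsely confirm the hit.
3. Spot this clone, the isolate, the GFP fusion and empty vector together on glycerol. Sharing plates removes differences in medium.
4. Order the wild-type cDNA if the untagged gene rescues comparably, since dosage suppression is then supported.
5. Otherwise, remake the exact library allele and a full-length version with an unrelated tail, keeping the flanks identical. Rescue by both points to an altered terminus, which gives no reason to expect normal human protein to help.

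How often this happens is unknown, and some clipped hits work equally well intact, so test each candidate.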